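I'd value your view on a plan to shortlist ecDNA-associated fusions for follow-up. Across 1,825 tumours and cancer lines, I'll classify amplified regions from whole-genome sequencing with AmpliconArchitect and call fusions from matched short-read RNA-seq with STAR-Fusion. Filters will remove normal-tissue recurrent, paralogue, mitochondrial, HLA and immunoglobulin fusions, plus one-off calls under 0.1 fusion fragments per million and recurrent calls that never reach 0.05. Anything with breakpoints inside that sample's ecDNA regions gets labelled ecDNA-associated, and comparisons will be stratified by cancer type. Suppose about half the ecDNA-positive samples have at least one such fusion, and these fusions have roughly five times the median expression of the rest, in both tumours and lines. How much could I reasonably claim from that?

A transcript made across an ecDNA junction is already a fusion in the living cell. After lysis it is fragmented, copied and amplified, and along the way it could acquire a false partner through template switching or ligation, or later through misalignment. Abundant transcripts have more such opportunities. However, preparation chimeras mostly give scattered, weakly supported junctions, whereas real fusions repeatedly give the same junction, usually at splice sites. STAR-Fusion and the planned filters remove much of this noise. Artefacts would have to dominate the well-supported calls to explain the pattern, which is unlikely in DNA already known to be heavily rearranged.

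Before extraction, that transcript was also being made from perhaps dozens of templates. Dosage alone could readily give fivefold higher abundance, which limits the mechanistic interpretation but does not weaken the shortlist.

It is reasonable to claim that about half of ecDNA-positive samples carry candidate fusions mapping to their ecDNA regions, with roughly fivefold higher median expression in both tumours and lines. Greater transcription per copy, physical residence on the circle and driver function remain unproven. Follow-up should favour recurrent, abundant candidates with matching junctions in the existing genome data.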